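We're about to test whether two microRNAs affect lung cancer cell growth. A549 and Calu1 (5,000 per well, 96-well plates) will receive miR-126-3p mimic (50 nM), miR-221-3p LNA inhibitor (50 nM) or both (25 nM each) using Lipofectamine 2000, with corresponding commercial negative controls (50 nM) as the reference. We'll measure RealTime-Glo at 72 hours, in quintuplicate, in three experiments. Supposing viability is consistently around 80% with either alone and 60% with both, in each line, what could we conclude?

The detail that stands out is that the combination uses half the dose of each agent, keeping total oligonucleotide at 50 nM in every transfected group. That matters because Lipofectamine and oligonucleotides can themselves slow growth, so your negative controls may well read below untreated cells. Could that shifted baseline produce your result? With the same lipid amount and the corresponding control chemistries, the general transfection burden is shared by treatments and references, and normalisation accounts for it. If a control sequence were somewhat toxic in its own right, it would make inhibition look smaller. Nor can extra oligonucleotide load explain the stronger combination effect, because there is none. The negative controls are the right reference.

You could therefore conclude that the miR-126-3p mimic and the miR-221-3p inhibitor each reduce the viable-cell signal by about 20% at 72 hours, and that together they reduce it by about 40%, in both A549 and Calu1. This supports miR-126-3p restraining, and miR-221-3p favouring, the growth or survival of these cells.

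The combination also outperforms either agent at the same total dose. If the two were simply interchangeable, 25 nM of each should leave about 80% viability, so reaching 60% suggests complementary effects. It is close to the 64% expected from two independent effects of 20% each (0.8 × 0.8), which could occur if each agent is already near its plateau at 25 nM. I would describe it as a greater combined effect, since a formal claim of synergy would rest on dose-response curves.

RealTime-Glo measures the reducing activity of living cells, so report the outcome as reduced viability, which can reflect slower division, more death or lower metabolism. Average the five wells within each run, and use the three independent experiments as your replicates when comparing the combination with each single treatment.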